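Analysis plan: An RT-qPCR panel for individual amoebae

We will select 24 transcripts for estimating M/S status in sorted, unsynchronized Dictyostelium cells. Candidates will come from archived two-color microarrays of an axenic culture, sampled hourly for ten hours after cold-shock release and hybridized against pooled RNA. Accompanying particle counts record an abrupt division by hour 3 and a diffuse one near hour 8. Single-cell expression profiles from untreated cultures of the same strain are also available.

**Primary contrast.** Arrays from hours 5–7 will be compared with hour 3, which represents G2 growth. Hours 0–2 will not enter this contrast.

**Rationale.** Whatever the platform, transcription leads visible division, and the first cycle after chilling represents unperturbed M/S expression poorly. Anchoring the panel to the abrupt division could select growth genes and invert our calls.

**Window confirmation.** Normalized ratios will be converted to a linear scale, and genes with a clear maximum will be grouped by peak time. Markers of independently derived cytokinesis and translation clusters (AUC above 0.8) will be tested against each group by hypergeometric test. The background will be arrayed genes also measured in the single cells. These overlaps, rather than annotation, will fix the windows.

**Selection.** Eligible genes must peak within the M/S window, significantly exceed the reference, and decline afterward. We will take up to 24, ranked by fold change, and revisit the windows if ribosomal genes dominate.

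**Limitations.** The contrast is unbenchmarked, so we will assay PCNA reporter cells for validation. High scores may include late-G2 or stalled, glucose-deprived cells.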